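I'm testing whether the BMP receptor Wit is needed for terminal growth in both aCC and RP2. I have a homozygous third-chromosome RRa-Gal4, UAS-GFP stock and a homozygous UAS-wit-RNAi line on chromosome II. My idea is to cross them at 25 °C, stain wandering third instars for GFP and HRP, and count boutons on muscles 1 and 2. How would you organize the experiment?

Bring the driver-GFP chromosome, D, in from both parents. Your cross supplies one copy, which typically labels just aCC at this stage, so RP2 could falsely appear unaffected. A second copy adds RP2.

1. Build RNAi/RNAi; D/D using double balancers.
2. Cross it to D/D.
3. Compare RNAi/+; D/D larvae with D/D controls, verifying knockdown in each neuron.

Reports of this dosage effect are mixed, so pilot the final genotype at 25 °C. Record how often muscles 2, 9 and 10 carry GFP-positive terminals alongside muscle 1 before counting boutons.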